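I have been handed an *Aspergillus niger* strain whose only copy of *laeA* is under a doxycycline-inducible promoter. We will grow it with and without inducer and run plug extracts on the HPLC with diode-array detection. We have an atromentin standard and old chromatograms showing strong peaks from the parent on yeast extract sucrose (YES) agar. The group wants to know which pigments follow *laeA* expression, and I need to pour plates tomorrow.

A pigment peak tracks LaeA only when the growth conditions make LaeA necessary. On YES, *A. niger* makes atromentin, asperrubrol and JBIR86 without it, whereas on Czapek yeast autolysate (CYA) agar all three require it. Changing the detector or using a promoter switch does nothing to remove that bypass. If I copied the old conditions, I could find atromentin in uninduced cultures and wrongly blame a leaky promoter.

I will therefore pour CYA, with and without doxycycline, and include the parent and a deletion strain under both treatments. The parent will show whether the inducer itself affects pigments, and the deletion will show what fully off looks like. After seven dark days at 25 °C, I will extract three plugs per plate with ethyl acetate, dichloromethane and methanol, dry the extracts and inject them in methanol.

I will compare areas for both rising and falling peaks and record culture pH, since LaeA also affects acidification. The bypass is known from one lineage, so a few YES plates will check it in ours. Each conclusion will name its medium.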